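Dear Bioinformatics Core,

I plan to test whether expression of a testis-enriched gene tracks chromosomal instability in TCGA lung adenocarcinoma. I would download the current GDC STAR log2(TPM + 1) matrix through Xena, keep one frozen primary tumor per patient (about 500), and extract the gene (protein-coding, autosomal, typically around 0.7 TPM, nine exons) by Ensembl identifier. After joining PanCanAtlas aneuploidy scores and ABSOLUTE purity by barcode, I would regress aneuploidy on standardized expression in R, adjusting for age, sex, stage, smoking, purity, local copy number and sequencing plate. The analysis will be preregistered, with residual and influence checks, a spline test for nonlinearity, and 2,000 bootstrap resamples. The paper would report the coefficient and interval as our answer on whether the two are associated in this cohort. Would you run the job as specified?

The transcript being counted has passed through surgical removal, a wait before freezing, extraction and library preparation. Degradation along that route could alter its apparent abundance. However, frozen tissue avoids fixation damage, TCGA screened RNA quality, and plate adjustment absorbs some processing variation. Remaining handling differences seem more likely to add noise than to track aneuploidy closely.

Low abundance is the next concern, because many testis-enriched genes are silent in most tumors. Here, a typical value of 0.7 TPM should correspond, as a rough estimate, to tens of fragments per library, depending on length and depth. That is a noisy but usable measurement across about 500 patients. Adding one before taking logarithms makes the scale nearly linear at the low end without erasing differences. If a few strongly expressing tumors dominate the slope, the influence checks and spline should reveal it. All of this assumes, however, that a tumor's expression value would be much the same whichever pipeline produced it. That seems safe because the matrix is the official current release, and for an abundant transcript a few reassigned reads change little. Does it hold with only tens of fragments? Here, differences in annotation and read assignment could reorder the patients.

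Reasoning only makes that a possibility. Its size had to be measured experimentally: for a gene below about 1 TPM, STAR and legacy RSEM values can correlate as weakly as about 0.4, enough to strengthen or erase an association. The evidence is thin, so this gene may escape, but one matrix cannot show whether it does.

The job should therefore run with one addition. Preregister STAR as primary, download the already logged legacy RSEM values from Xena, and keep patients present in both. Standardize each source and fit the same regression twice. Report the Spearman correlation between sources and both coefficients per standard deviation with their intervals, calling the finding processing-sensitive if the conclusions differ.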